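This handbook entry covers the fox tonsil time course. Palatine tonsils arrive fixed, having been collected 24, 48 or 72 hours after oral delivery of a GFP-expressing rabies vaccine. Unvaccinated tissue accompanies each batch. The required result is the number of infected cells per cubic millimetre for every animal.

1. Take evenly spaced 150 µm vibratome slices with the epithelium intact, because foci are scattered along it.
2. Apply Hoechst, rabbit anti-nucleoprotein (N) and an Alexa 568 secondary. Include secondary-only and unvaccinated controls to establish the threshold.
3. Search tiled overviews for N, then collect sequential stacks at 405, 488 and 561 nm. Searching for green would bias which foci get imaged.
4. **Score every nucleated cell with cytoplasmic N above threshold as infected, regardless of GFP.** The signals overlap at 24 hours, but from 48 hours some N-rich cells lack fluorescence from the reporter. Demanding it would mimic clearance.
5. Add GFP status afterward. The shortfall has not been quantified, so report the N-only fraction at each harvest.
6. Inspect N-only cells for inclusions, since debris can also stain. Examine GFP-only cells for autofluorescence or poor antibody access.
7. Divide double-positive plus N-only cells by the entire surveyed volume, because omitting empty areas inflates density. N can linger, so this figure does not establish virus production.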